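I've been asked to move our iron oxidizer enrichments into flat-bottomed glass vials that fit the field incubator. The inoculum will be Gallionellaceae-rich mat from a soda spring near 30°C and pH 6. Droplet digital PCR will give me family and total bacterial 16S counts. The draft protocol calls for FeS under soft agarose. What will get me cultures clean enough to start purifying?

The overlay is what I most need to change. In tubes, semisolid medium leaves this family below a tenth of bacterial copies. Liquid above an FeS-free shelf makes it strongly dominant at high dilution. I expect that in vials too, but their shape could alter oxygen supply, so I'll check.

I'll match the medium to the spring and pour a 0.5% agarose floor. With the vial tilted, I'll set autoclaved 1:1 FeS and medium, containing 1.3% agarose, against one wall. Liquid medium will cover both the plug and the exposed floor.

Duplicate shelf and semisolid vials will get identical medium, volumes and 10^-4 to 10^-6 inocula, with uninoculated blanks alongside. After 14 days at 30°C, I'll compare whole-vial Gallionellaceae copies and shares, accepting only counts well above input as growth. That ranks the designs without explaining the difference.

Any eventual isolates will need identifying, since the spring's commonest lineage may be missed. I'll adopt the shelf if its lead exceeds the scatter between duplicates, and otherwise stay with semisolid medium.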